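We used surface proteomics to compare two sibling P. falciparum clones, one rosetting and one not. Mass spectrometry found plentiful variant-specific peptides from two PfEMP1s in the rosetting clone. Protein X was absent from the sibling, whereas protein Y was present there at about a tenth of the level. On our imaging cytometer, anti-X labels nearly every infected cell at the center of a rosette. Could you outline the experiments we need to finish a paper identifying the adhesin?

Give Y the same functional tests as X, starting now. Peptides and images show what is present, and a passenger displayed beside the adhesin would also appear at the center of every rosette. Y is abundant and enriched, so a weak signal in the sibling cannot eliminate it.

1. Produce NTS-DBLα and a separate CIDR from each protein, and raise the antibodies in one campaign.
2. Measure binding to uninfected erythrocytes, beginning with 100 µg/ml for an hour on ice. Include domains known to bind and not to bind.
3. Titrate each anti-NTS-DBLα IgG from 0.1 to 100 µg/ml on rosettes for an hour at 37°C, with an irrelevant-variant control.
4. Image both clones with both antibodies in different colors. Use cross-adsorption and the CIDR antibodies to exclude cross-reactivity, since support for two PfEMP1s on one cell is still limited.

Name the protein that is on the surface, binds erythrocytes and elicits disrupting IgG. Lack of disruption alone settles little, but if X also fails to bind, it is probably a passenger.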